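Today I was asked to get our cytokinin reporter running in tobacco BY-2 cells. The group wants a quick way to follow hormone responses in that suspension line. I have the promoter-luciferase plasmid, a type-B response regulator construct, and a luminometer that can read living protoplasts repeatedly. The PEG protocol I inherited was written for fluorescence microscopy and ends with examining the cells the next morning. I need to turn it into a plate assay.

Light from a transfected reporter has two sources: enzyme made regardless of hormone, B, and enzyme made in response to it, S. The induction I see is 1 + S/B. Waiting until morning gives B time to grow, so even responsive cells could yield a ratio near one. Scaling to the starting signal would just divide by that same large background.

In Arabidopsis suspension protoplasts, a night's rest can cost most of the visible response while native target genes stay inducible. Stored luciferase is the likely reason, though that is unproven. The timing comes from one culture, so I must check it in tobacco.

My starting schedule will fit transfection and treatment into the same day.

1. I will transfect early, including a positive control with the type-B regulator, which may also lift the background. Extra plasmid depresses reporter output, so empty vector will keep total DNA equal.
2. After the last wash, I will hold the cells near 25°C for 6 hours.
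3. I will split each batch into at least four wells each for mock and hormone, add D-luciferin to 200 µM, and immediately read every 5 minutes for an hour.
4. At hour 7, I will add trans-zeatin to 1 µM or solvent, restart straight away, and record for up to 10 hours. A quick response might peak in 1 to 2 hours.
5. Once I have confirmed that paired baselines match, I will integrate the post-treatment curves and report treated area divided by mock area, along with treated area minus mock area.

I will also run rests of 4 hours, 8 hours and overnight. The winner will have the widest treated-to-mock gap relative to replicate scatter, however faint its signal. Should the wells glow strongly yet hardly respond, I will cut the rest first and check a native cytokinin target by qPCR.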